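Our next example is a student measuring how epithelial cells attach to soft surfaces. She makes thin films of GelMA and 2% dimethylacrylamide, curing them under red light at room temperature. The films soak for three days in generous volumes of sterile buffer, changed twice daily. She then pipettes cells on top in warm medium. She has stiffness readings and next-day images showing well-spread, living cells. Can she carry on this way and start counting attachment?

A next-day image reflects everything the cells have met since they left the flask, so let us trace what these cells met. Had they been mixed into the liquid, they would have sat in dimethylacrylamide during curing and afterwards, because a gel can set with most of that monomer still unreacted. It is considerably more poisonous to warm cells. In that situation we would cure and wash near 4 °C and postpone warming until washing was finished.

But look at when her cells arrive. The films have already spent three days in repeatedly changed buffer. A small, water-soluble molecule leaves a thin film on a much shorter timescale, so the leftover monomer was washed away before any cell was present. Taking the lamp into the cold room would protect nothing, and it might alter the stiffness she has measured.

So yes, she carries on. She cures at room temperature, keeps her soaking schedule and seeds equal numbers of cells at 37 °C. After a fixed interval, she rinses each film alike and counts the attached cells.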